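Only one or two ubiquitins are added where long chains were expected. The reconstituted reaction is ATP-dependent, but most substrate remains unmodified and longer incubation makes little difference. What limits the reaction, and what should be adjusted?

The likeliest limit is an E2 that attaches the first ubiquitin but extends it poorly, although the early plateau suggests that the reaction may also be stalling. Run UBE2D2 or UBE2D3 alongside it, starting with 100 nM E1, 1 to 2 µM E2, 0.5 µM E3, 1 µM substrate, 50 to 100 µM ubiquitin and 5 mM Mg-ATP. For a RING ligase, also try adding an elongating E2, such as UBE2K or UBE2R1 for K48 chains, or UBE2N with UBE2V2 for K63. If your E2 is already a Ubc13/UBE2N type, run it with and without its variant partner, since alone it can stop at monoubiquitination, and look for free chains, including di-ubiquitin near 17 kDa. Check that the ubiquitin is wild type, since methylated or lysine-free versions give exactly this pattern.

To test for stalling, split a reaction at the plateau and add fresh ATP, ubiquitin, E1, E2 or E3 separately. Whichever restarts it was limiting. ATP depletion calls for creatine phosphate and creatine kinase, while enzyme decay calls for 25 to 30 °C and fresh reducing agent.

Blot for the ligase too. If it carries long chains while the substrate doesn't, recruitment is the problem, so check for a required degron modification or adaptor. If neither is modified well and the E2 charges normally on a nonreducing gel, try fresh E3 and check whether it needs activation, such as neddylation for cullins.

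Include a minus-E3 lane, because some E2s add one or two ubiquitins unaided.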